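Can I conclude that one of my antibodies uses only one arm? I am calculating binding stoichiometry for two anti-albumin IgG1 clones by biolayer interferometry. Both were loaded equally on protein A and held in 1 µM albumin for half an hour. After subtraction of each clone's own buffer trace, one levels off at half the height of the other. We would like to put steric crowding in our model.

Those heights come from long, concentrated antigen exposure on protein A. Certain antibodies detach faster when occupied, even when another clone with identical constant regions stays put. Buffer traces record only unoccupied antibody leaving, so your lower plateau might reflect missing IgG.

Before counting arms, attach both clones covalently to amine-reactive sensors and compare curve shapes and responses per unit load, remembering that coupling can inactivate some sites. Also extend the protein A exposure towards two hours. An albumin-specific raw decline that outpaces the buffer trace would disqualify that plateau as a measure of stoichiometry.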